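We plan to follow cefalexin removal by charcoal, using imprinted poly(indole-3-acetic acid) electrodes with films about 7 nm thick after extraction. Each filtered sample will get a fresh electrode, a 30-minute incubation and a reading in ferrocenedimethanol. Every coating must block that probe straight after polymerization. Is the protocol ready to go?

Carryover between samples is no concern, since each gets its own electrode.

I would look instead at whether your signal is free to fall. An output with capacity to spare stays high through a substantial loss. Cell biologists meet this when they silence a secreted factor and the culture medium still stimulates other cells fully, probably because what remains is enough.

Your probe probably has a similar surplus of electrode access, even with drug bound. You would underestimate the remaining cefalexin and give the charcoal too much credit.

Change the probe before starting. Blocking after polymerization is no assurance, because the extracted film barely restrains ferrocenedimethanol or hexaammineruthenium. It does restrain ferricyanide, whose smaller current therefore responds to binding. Read in 10 mM ferricyanide at pH 7.4, check that extraction leaves the peak well short of bare, and calibrate the fractional drop over 10–1000 nM on both imprinted and non-imprinted films.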